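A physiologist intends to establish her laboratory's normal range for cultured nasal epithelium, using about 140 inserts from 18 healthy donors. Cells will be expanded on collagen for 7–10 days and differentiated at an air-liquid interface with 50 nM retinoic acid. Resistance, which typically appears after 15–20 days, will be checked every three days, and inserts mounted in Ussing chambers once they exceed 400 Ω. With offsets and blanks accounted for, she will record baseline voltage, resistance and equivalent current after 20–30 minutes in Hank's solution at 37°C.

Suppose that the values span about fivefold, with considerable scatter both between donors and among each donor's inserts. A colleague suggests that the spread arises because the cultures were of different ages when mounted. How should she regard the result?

Suppose the normal range later proved misleading, although every offset and blank had been correct. Those controls check the apparatus, so the fault would lie in something they cannot see, most obviously the choice of when to mount each insert.

Culture age could act at that step, because channel expression and junctions change during differentiation. To explain a fivefold spread, however, it would need either widely separated ages or a very steep change over a few days. Here resistance typically appears within a five-day window, is checked every three days, and must pass the same threshold before mounting. The inserts are therefore roughly matched for functional stage, and an older one is mostly one that took longer to get there. Inserts from one donor, which share an expansion history and are probably close in age, also scatter considerably. Age may contribute, but it is unlikely to dominate over differences in cell composition, channel abundance and junctional tightness. Plotting the values against recorded days at the interface, within donors, would size its contribution without new experiments.

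The threshold itself is the other unseen step. It excludes leaky cultures and samples the rest soon after the barrier forms, so the range could mislead if applied to cultures matured for several more weeks. That limits where the range applies, but it would tend to narrow the resistance distribution and does not explain away the scatter.

She should regard the spread as the real variability of healthy nasal cultures under her protocol, arising both between donors and between inserts. She can report medians and percentile ranges, separate the two sources of variance, and state the 400 Ω criterion, insert area and ages at mounting. With 18 donors the outer limits will be approximate, but the result is a reasonable working laboratory range, against which future donors should be compared using several inserts each.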